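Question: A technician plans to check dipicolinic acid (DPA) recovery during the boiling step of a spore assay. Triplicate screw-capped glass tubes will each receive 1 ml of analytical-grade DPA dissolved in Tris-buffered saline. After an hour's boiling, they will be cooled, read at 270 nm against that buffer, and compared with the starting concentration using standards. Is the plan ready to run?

Model answer: Yes, although a single wavelength and a plain blank should prompt a search for other absorbers. These mislead whenever the sample carries them and the blank does not. Through a mouse's skull, for instance, changing absorption by blood can imitate a neural calcium signal. Similarly, spores almost devoid of DPA can release enough other material, even unboiled, for their A270 to suggest normal content.

That error requires something from the spores to enter the liquid, and these tubes contain no spores. They hold only DPA and buffer, so the buffer really is the sample without its target.

The technician should proceed as written, zeroing on buffer, reading within the standards' linear range, and reporting the final concentration as a percentage of the initial one.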